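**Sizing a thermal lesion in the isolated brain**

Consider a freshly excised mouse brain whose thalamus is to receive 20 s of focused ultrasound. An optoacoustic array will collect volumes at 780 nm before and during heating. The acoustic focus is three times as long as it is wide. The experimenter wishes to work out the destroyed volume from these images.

Outlining the greatest brightening can miss the core. Its signal rises, then falls while heating continues, whereas its surroundings tend to plateau and sometimes brighten more. The useful feature is an interrupted rise.

Convert each voxel to fractional change from the median of a 10 s baseline, excluding those that fall from the beginning. Average in nested ellipsoidal shells matching the focus, and fit exponential heating curves to the sonication period alone. Mark shells that first rise above noise but fit poorly, taking R² < 0.95 as a starting value to calibrate histologically.

With this threefold elongation, the volume is V = 4πr³. The inner and outer lateral radii of the outermost marked shell give a range. It is rough and frequently a shell short, and damage extends into tissue that only plateaus.

Laboratories do not all obtain the same result. First compare focal, adjacent and unheated traces with histology at several sites, including one warmed harmlessly. Use the estimate only if unheated tissue stays flat and the lesioned sites alone all turn downward before switch-off.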